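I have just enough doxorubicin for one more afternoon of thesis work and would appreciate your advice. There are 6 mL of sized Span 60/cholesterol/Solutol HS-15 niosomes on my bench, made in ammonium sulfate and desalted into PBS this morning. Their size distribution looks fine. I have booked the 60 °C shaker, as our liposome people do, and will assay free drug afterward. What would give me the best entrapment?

Cancel the shaker, since heating lowers uptake in this formulation, seemingly by letting its gradient escape. Desalt again, this time into 0.1 M Tris at pH 9.0, because staying in PBS could halve your measured entrapment.

Combine nine volumes of vesicles with one of 1 mg/mL doxorubicin in saline. Leave them in a cupboard at room temperature and assay at 15, 30 and 60 minutes, as the best timing is not firmly established. Save drug for a no-vesicle precipitation check and for niosomes hydrated in Tris, which capture some even without a gradient.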